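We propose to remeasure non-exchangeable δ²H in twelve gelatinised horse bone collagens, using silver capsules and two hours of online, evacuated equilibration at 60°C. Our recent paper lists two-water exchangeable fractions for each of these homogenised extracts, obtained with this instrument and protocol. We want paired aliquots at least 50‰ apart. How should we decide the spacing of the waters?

Review: The natural course is to plan from published fractions, which raises the question of whether they transfer. A borrowed number misleads when its source differs in something that affects it. For collagen, the familiar 17–25% comes mostly from offline methods, possibly swollen by re-adsorbed moisture, whereas your treatment can give about 6%. Waters chosen on the older figure would then deliver only about a third of the intended separation. Results differ among laboratories, so each needs to check its own.

Your paper is that check. Extracts, instrument and protocol all match, leaving no change of technique to distort the forecast. Use its values as they stand, and divide 50‰ by the smallest listed fraction. If that is 0.05, order waters at least 1000‰ apart and proceed as usual.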